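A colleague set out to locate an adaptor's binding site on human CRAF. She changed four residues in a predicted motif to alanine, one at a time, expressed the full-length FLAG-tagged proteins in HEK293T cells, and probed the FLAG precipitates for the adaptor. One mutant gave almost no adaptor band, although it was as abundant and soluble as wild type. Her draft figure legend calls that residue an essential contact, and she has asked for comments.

These baits all retain S259, whose phosphorylation restrains CRAF, and they were made in cells that can modify it. An alanine elsewhere might increase that phosphorylation and suppress binding indirectly, with no change in abundance or solubility. Whether that happens here is untested, so the legend is premature.

I recommend verifying the site's position in her clone and repeating the experiment with ten constructs: wild type, S259A, and the four substitutions on each background. She should probe the precipitates for FLAG, adaptor and phospho-S259, and express the last two relative to FLAG. The S259A lane checks antibody specificity. It is also the reference for the doubles, since relieving inhibition may itself improve binding. The singles are judged against wild type.

If her mutant carries extra phosphate and S259A restores the adaptor band, the residue is dispensable for binding and probably influences regulation. An incomplete rescue allows both roles. If the band stays absent, she can write "consistent with a contact" once she has excluded misfolding. A second partner would show whether the defect is selective.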